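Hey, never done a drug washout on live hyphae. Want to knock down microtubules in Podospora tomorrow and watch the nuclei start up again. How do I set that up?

I'd grow the hyphae in a glass-bottom dish, treat with benomyl, and exchange the medium on the microscope while following the same cells. You'll need a strain with fluorescent nuclei, such as a tagged histone. Treat the doses below as starting points for Podospora.

1. Today, inoculate several dishes with tiny pieces of colony edge in a shallow layer of your usual liquid medium, and grow them overnight at 27 °C. Anchor each inoculum under a small, thin agar pad, and plan to image hyphae that grow out along the glass, since agar slows washout.

2. Tomorrow, make benomyl fresh at 10 mg/ml in DMSO. Test 2.5, 5 and 10 µg/ml in warm medium, all with 0.1% DMSO, and choose the lowest dose that disrupts nuclear movement within 30 minutes. Nocodazole is an alternative, but rapid knockdown in Podospora can take about 350 µM (105 µg/ml), because microtubule bundles can survive lower doses. That's 10.5 µl of a 10 mg/ml stock per ml, so match the roughly 1.1% DMSO in controls and check for crystals. The dose may not hold for every cell type or exposure time, so test a roughly twofold series from 30 to 350 µM, ideally with tagged tubulin, and use the lowest that clears the bundles.

3. Let a new dish settle on the warm stage for 20 minutes, then record a ten-minute baseline. Take a small z-stack every 20 to 30 seconds at low light, with a brightfield image for tip growth.

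4. Swap in the drug medium and record for 20 to 30 minutes. Nuclei may still drift with the cytoplasm, so look for loss of independent movements and normal spacing.

5. Wash four or five times with 2 ml of warm medium, pipetting at the wall and never letting the hyphae dry. Call the first wash time zero and film for an hour. Keep recording during the washes, as microtubules can regrow within minutes.

6. Run a DMSO-only dish through identical washes, and leave another in drug throughout. Tagged tubulin, if you have it, will confirm loss and regrowth directly.

If nothing restarts, shorten the treatment and wash more. If the DMSO control stalls too, reduce the light and pipette more gently. Practise the exchange on a spare dish first, because losing your hyphae from the field is the likeliest mishap.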